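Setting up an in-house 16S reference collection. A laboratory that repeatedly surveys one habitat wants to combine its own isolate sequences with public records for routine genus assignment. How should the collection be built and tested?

Add your isolates to a broad public database, such as a fixed release of SILVA NR99, and use its taxonomy throughout. A collection containing only local organisms tends to force unfamiliar reads into familiar genera. GTDB is the better backbone if you also work with genomes, and a curated habitat database, such as MiDAS for wastewater, is preferable where one exists.

Sequence isolates in both directions, aiming for at least 1,300 clean bases. Screen additions for chimeras, and assign genera from their position in a tree with type strains of all neighbouring genera. Where few bases separate genera, as in freshwater Comamonadaceae, even a curated alignment or label can mislead. For those groups, realign references and isolates together with MAFFT, and check that each labelled group stays one clade at full and amplicon length. About 94.5% identity is only a rough genus boundary, so leave doubtful cases at family. Record each sequence's source, and retain chloroplast and mitochondrial references. Extract your primer region, dereplicate it, give sequences shared between genera their common rank, and train a naive Bayes classifier. RESCRIPt in QIIME 2 handles most of this.

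Test by five-fold cross-validation, keeping near-identical sequences in the same fold to avoid flattering results. Also withhold whole genera to check that they come back unassigned at genus level. Score correct, wrong and missing assignments separately, starting at 0.7 confidence and raising it if wrong calls are frequent.

Finally, compare against the unmodified database using a mock community and real samples. Adopt the collection if it names more reads without more errors, then freeze that version and repeat the tests at each annual update.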